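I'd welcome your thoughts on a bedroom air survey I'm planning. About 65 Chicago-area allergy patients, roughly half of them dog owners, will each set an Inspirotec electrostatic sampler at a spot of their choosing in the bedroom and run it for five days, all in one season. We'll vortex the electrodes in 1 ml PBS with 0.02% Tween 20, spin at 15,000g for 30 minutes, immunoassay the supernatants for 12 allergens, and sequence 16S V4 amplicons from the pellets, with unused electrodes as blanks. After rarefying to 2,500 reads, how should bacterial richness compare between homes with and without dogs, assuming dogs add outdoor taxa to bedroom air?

The sampler draws in air, charges its particles and deposits them on electrodes, so five days of running pools material from many cycles of walking, bed-making and ventilation. Rarefied richness then counts the taxa seen in 2,500 reads, which rises when soil and plant bacteria join a community dominated by human skin organisms.

Free placement gave me brief pause, because a sampler near the floor may catch more coarse, resuspended dust. To create or erase a dog effect, though, height would need to have a large influence and differ consistently between owners and non-owners. Bedroom air mixes repeatedly over five days, and both groups will mostly choose according to outlets and furniture. That adds some scatter, which roughly 32 homes per group should accommodate.

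You should see higher average richness in homes with dogs, with overlap between individual homes and the extra taxa mainly of outdoor origin. Your read depth will miss the rarest organisms and may narrow the gap, but should preserve its direction.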